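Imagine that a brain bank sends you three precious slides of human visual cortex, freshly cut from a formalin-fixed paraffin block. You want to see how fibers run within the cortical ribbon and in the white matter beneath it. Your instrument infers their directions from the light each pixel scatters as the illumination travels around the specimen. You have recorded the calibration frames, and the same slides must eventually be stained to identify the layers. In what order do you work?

You scan first, with the wax still in the tissue and the exposure set for that bright specimen. You inspect the cortical map second, and you dewax and stain last. Paraffin looks like background, yet it probably supplies the optical contrast that makes fine fibers detectable. Dissolve it in xylene and white matter still yields directions, while gray matter yields noise. Staining is only a partial remedy. The evidence here is slim and largely qualitative, so look for coherent cortical patterns shared by your three slides before giving up the wax.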